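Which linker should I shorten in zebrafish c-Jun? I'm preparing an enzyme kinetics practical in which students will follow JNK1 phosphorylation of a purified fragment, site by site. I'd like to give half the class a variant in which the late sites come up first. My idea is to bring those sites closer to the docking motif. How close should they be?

Best answer: Each site's curve reflects both its local sequence and its placement, so shortening may disappoint. In purified human c-JUN, sequence dominates among sites downstream of the docking motif, while upstream sites are strongly suppressed. Labs don't all get the same result, and your fish protein could differ.

Exchange the early and late segments, flanks included, keeping both downstream. Run time courses on that construct and the original. If the early segment stays early, build your variant by relocating segments. If the early position stays early, adjust the linker. For a partial shift, change both.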